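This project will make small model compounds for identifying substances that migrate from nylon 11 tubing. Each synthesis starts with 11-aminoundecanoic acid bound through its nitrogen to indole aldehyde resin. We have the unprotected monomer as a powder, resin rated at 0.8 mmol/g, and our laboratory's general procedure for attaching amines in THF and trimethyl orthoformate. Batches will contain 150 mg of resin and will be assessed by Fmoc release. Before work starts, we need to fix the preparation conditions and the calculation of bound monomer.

**Rationale.** The general procedure needs two changes. The monomer is poorly soluble in THF, so reductive amination will be run in 3:2 acetic acid/methanol, which works with excess amine despite protonation. We will also replace orthoformate with a large excess of 3 Å molecular sieves. Although orthoformate looks the natural partner for acid, keeping it would probably cost about two thirds of the loading.

**Procedure for each batch.**

1. Fully dissolve 483 mg of monomer (20 equivalents) in 7.5 mL of glacial acetic acid.
2. Combine this with the resin, 5 g of sieve beads and 5 mL of anhydrous methanol in a 50 mL polypropylene tube. Shake horizontally for 18 hours at 37 °C.
3. Pour the suspended resin off the sieves before reduction. Reuse the supernatant to rinse out stranded resin several times.
4. Add NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol to the suspension and stir for 18 hours at room temperature. Keep the tube vented in a hood for hydrogen and possible HCN, and collect liquids as cyanide waste.
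5. Filter, wash away all sieve dust with methanol, and dry to constant weight.
6. Swell in DMF and react with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours. Wash with DMF, methanol and abundant dichloromethane.
7. Block the carboxyl using trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, then wash and dry. When required, unblock it with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour.

**Analysis.** A weighed sample from every batch will be treated with piperidine. We will report mmol/g as A301 × volume (mL) × dilution factor / (7.8 × sample mass in mg), using a 1 cm cell. Leftover dust biases this figure downward.

**Uncertainty.** Evidence for the size of the sieve advantage is limited, and it may depend on chain length. We will assume no absolute loading, and a small parallel orthoformate batch will check the difference for this monomer.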